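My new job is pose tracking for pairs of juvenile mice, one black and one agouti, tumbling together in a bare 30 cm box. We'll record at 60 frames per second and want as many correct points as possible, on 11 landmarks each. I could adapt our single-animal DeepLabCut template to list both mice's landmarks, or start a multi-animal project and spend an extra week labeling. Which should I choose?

The subjects will be tangled for much of the recording. Wherever that happens, having to divide detected parts among individuals is probably the weak step, because a part lies as near to the wrong body as to its own.

With the multi-animal project, then, I'd expect vanishing points and traded identities in mid-tumble, leaving a record biased toward quiet moments. The extra week wouldn't buy much, since that mode's crowding errors hardly respond to more labels.

Coat color gives me a way to make identity part of the landmark itself, and with both mice always in view, single-animal mode can recover more correct points. I'll adapt the template: `multianimal=False`, 22 parts such as `black_nose` and `agouti_nose`, and no skeleton links between mice. I'll label contact-rich batches of about 200 frames until held-out accuracy levels off, counting every missing or wrong point as a failure.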